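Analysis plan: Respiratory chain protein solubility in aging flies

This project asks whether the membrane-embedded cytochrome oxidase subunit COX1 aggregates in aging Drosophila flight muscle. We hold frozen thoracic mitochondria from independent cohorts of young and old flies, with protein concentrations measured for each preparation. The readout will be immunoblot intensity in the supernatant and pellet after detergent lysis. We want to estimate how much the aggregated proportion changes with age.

Primary outcome. We will compare the insoluble share between ages in lysates sonicated before centrifugation, with paired unsonicated lysates reported alongside. Detergent alone can leave a membrane protein in sedimenting material that sonication largely disperses, whereas resistant aggregates persist. An unsonicated age difference could therefore recur in every cohort and still suggest the wrong conclusion.

Processing. Mitochondria at 1 mg/mL protein will be extracted for 30 minutes on ice in buffered saline containing protease inhibitors and 1.5% dodecyl maltoside. After input is set aside, each extract will be divided equally. One portion, still in detergent, will receive an initial eight 5-second pulses on ice without heating or foaming. Later sonication in denaturant will not count as a replacement.

Both portions will be centrifuged at 20,000 × g for 20 minutes at 4°C, and the supernatants retained. Pellets will receive two PBS washes, then an hour of vigorous mixing in buffered 8 M urea with 1% SDS, at the portion's starting volume. Equal volumes will be blotted.

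Calibration. Settings must extract SOD2 and porin while leaving a known aggregating matrix protein in the pellet. If the setting is uncertain, we will raise the pulse count until the COX1 share stabilizes with these controls intact.

Calculation. The insoluble share is pellet/(pellet + supernatant). Summed fractions will be checked against input. Total COX1 will be analyzed separately because it may decline.

Decision rules. An excess in old flies that persists after sonication will support aggregation. An excess that is released while the reference aggregate remains will be classified as detergent-insoluble but sonication-sensitive. Samples lacking a sonicated partner can show only reduced extractability.

Limitations. Release cannot separate loose aggregates from incompletely extracted membranes. Support for the approach is narrow and may not transfer to fly muscle, so we will measure every pair and apply no correction factor.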